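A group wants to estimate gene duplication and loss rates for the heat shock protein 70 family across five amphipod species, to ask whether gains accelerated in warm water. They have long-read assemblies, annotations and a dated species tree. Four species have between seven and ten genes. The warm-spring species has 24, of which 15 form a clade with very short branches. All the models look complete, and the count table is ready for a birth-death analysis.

Each entry in such a table arises when an annotator finds a gene-shaped sequence and adds one to the total, whatever DNA surrounds it. Suppose a genome holds H host genes and N copies of an integrated virus carrying k similar genes. The annotated count is then about H + kN. A birth-death model treats all of this as H, so viral insertions become host duplications. Introns, conserved motifs and normal depth cannot separate the terms, because viral genes can have the first two and the copies physically exist.

The rates therefore depend on measuring N from the DNA around the genes.

1. Compare the 15 loci with known endogenous viruses and repeats, and align their flanks. Similarity running through neighboring genes may mark a larger unit.

2. Gather BLASTN matches to the shared region and extend a consensus until both termini appear, aiming for three supporting loci throughout. Allow hundreds of kilobases, and retain contigs that look nonviral.

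3. Annotate it, allowing for splicing. Seek viral polymerase, capsid and envelope genes with protein and profile searches, as identity may be below 30%.

4. Map it back, choosing a cutoff from the observed identity distribution.

5. Since N copies of length L cover M nonoverlapping bases, calculate N = M/L. Since each complete insertion has two ends, check this against half the element-host junctions, including any in telomeric repeats. If kN approaches 15, the element could explain the clade, but verify each gene's position.

6. Screen all five species, because relatives can carry very different viral loads. Tabulate viral copies separately, leave ambiguous fragments unresolved, and check the remainder for allelism.

Fit the rates to those host counts. If all 15 proved viral, 24 would become nine and the apparent excess would vanish. How often this happens is unknown, and degraded insertions may resist reconstruction, so subtract only genes you can link to an element.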